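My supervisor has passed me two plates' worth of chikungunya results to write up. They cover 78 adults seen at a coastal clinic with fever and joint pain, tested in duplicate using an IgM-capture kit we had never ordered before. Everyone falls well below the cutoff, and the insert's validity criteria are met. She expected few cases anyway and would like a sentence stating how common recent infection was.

Before I write "none", what here shows that a positive patient would have turned a well yellow? I have only the kit controls. If those are biotinylated IgM, they pick up streptavidin-enzyme without needing antigen or detection antibody. Either reagent could be useless and I'd see precisely these plates, neat duplicates included. Our low expectations can't distinguish the explanations.

Nobody knows how widespread that control design is, so I'll test ours with and without those two reagents. Colour surviving their omission would give it away.

More importantly, I need confirmed chikungunya IgM sera from another source. I'll try the kit on 8 to 10 known samples, from negative through weak to strong. If it performs, I'll repeat our patients with a dependable weak positive and a negative on each plate. A strong positive might conceal a partial loss.

Should the weak one read negative, I'll discard that run, tell the supplier and send aliquots to a reference laboratory. For now, my sentence is that the results are unverified and prevalence cannot be estimated.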